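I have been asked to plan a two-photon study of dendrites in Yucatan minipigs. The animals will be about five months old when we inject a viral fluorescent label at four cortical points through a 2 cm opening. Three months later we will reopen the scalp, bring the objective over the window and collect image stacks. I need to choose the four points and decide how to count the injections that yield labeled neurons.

My first thought is one point per quadrant, but that puts two on the lateral side. In young minipigs, lateral sites end up under bone 1–3.5 months later, while medial sites stay visible. Two-photon optics will not see through a pig's skull, so I could count a well-labeled patch as a failure. Observations are too limited to tell me how often or how far this happens. The skull may shift relative to the brain, or healing bone may narrow the hole, but neither explanation is settled.

The most important choice is therefore placement. I will put all four points toward the midline side, clear of the sagittal sinus and cortical vessels. No safe margin is established, so I will also map each point against the vessels.

I need a window I can revise that keeps healing dura from sticking to the cortex. A flat, rimless PDMS silicone disk will do, extending at least 5–10 mm under the dura and glued to it. To make room, I will tilt the table 30–45 degrees head-up and have end-tidal CO2 lowered to 33–35 mmHg. A separate polypropylene ring in the hole will reduce ingrowth and ease reopening, though I cannot count on it to keep sites uncovered. Placing the disk can tear veins, and they can rebleed, so I will confirm that bleeding has stopped before closing the skin.

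At reopening, I will find each point from the map before collecting stacks. If it is under bone, I will extend the hole, resecure the window and then look for fluorescence. If it is exposed but dark, bone is not the reason. I will check for the opaque membrane that sometimes forms beneath the window, remove any I find and fit a new window.

I will inject medially and count a failure only once I have a clear view of that site.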